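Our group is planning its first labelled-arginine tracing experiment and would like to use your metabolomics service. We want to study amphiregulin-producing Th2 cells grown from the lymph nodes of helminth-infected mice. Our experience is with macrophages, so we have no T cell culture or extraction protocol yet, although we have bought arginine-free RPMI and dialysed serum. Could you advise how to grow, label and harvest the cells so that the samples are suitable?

I would expand the cells in complete medium with IL-2 and IL-33, and use your arginine-free RPMI only for labelling, starting with a small pilot. Leave out the usual anti-CD3/CD28. Infection has already primed these cells, and it suppresses the ST2+ (IL-33 receptor) population that makes amphiregulin, even with IL-33 present. IL-4 and anti-IFN-γ are unnecessary.

Isolate total CD4 cells from the draining nodes about two weeks after infection (for H. polygyrus; pilot other worms). Culture for five days in uncoated plates at 0.5 million/ml with human IL-2 (100 U/ml) and mouse IL-33 (25 ng/ml). Include 50 µM 2-mercaptoethanol throughout. Confirm amphiregulin in the supernatant against an IL-2-only control. Cultures remain mixed, so sort ST2+ cells after expansion and let them recover before labelling.

For labelling, add 10% dialysed serum, the same cytokines and uniformly carbon-13-labelled arginine at RPMI's usual 1.1 mM. These cells depend on arginine, so check that amphiregulin holds up before using a plasma-like 0.1 to 0.2 mM. Check whether your medium also lacks lysine or glutamine, and restore them. Try 1, 6 and 24 hours, with 2 million cells per sample. Include unlabelled cells and cell-free labelled medium, since serum can contain arginase.

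Unlike macrophages, these cells need pelleting. Spin briefly in the cold, save the medium, wash once in ice-cold saline and extract with 80% methanol chilled on dry ice. Clear by centrifugation, store at −80°C and ship on dry ice. Count a parallel well for normalisation.

Plan four or five biological replicates for the main experiment, and confirm the solvent with us before harvesting, particularly if you want polyamines.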